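Dear student,

When two groups score differently, what else might differ? Neuronal firing is often estimated from calcium fluorescence, but hippocampal cells expressing the activity gene Fos give weaker flashes per spike in slices. Nobody knows why. In animals, their neighbours probably get an unearned advantage in the comparison.

Or take antibody targeting of gut bacteria, scored by sequencing coated and uncoated fractions. An imbalance in sequencing depth can shift the score even after read counts are equalised, possibly because rare variants were already filtered out. The mechanisms differ, but each number carries a passenger.

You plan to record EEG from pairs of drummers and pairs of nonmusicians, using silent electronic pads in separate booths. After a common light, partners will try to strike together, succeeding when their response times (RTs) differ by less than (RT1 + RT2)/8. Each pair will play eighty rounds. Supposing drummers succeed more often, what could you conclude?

Your groups may also differ in something that feeds the score, and whichever has more will appear more gifted. For brightness per spike or sequencing imbalance, read consistency of reaction. Two people striking as soon as possible can win without coordinating, especially if their times vary little. You could mistake steady hands for mutual prediction. With pads this is only my suspicion, and even button games give mixed results across labs.

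Check by pairing records from drummers who never played together, and likewise for nonmusicians. An advantage that survives intact needs no particular partner. Before collecting anything, also make the margin tighten gradually for quick strikes: take A = (exp(RT) − 1)/2.5 under 1.6 s, otherwise A = RT, and require an untransformed gap below (A1 + A2)/8. Tell both groups that striking quickly makes success harder, but keep the equation and its breakpoint to yourself.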